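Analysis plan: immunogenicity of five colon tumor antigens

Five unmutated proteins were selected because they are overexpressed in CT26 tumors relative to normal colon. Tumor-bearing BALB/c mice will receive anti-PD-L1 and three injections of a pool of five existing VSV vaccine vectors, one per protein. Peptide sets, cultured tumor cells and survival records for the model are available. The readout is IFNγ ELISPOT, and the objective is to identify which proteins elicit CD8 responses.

**Primary time point.** Decisions will rest on a harvest 30 days after the third injection. A separate day 10 cohort will describe kinetics and cannot eliminate a candidate. Although antiviral responses peak around days 7-10, self-antigen responses can build for weeks, and at one fifth of the dose a useful antigen may initially look like background.

**Allocation.** Harvest dates will be assigned before dosing. We will use the survival records to start treatment early enough for controls to reach the late harvest.

**Groups.** Candidates will be given at equal dose per vector. Both harvests will include an irrelevant-antigen vector group, matched for total dose and anti-PD-L1, and an antibody-only group. Both are needed because blockade can expand antitumor responses unaided, whereas vector lacking tumor antigen can suppress them.

**Assay.** Purified CD8 cells will be plated unstimulated and against CT26, unrelated tumor cells, each candidate's peptides and a VSV peptide. Day 30 plates will repeat the day 10 density and add a lower one in case wells become crowded.

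**Calculation.** Net spots per million = (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated.

**Decision rules.** Candidates exceeding the same-day vector control will be retained. Pooled negatives will be retested singly at full dose on the same schedule. Borderline but rising counts will prompt a later harvest.

**Checks.** A late rise will be attributed to a candidate only if it appears against that candidate's peptides, without a matching rise in vector controls or against unrelated cells. Deaths will be reported by group, since survivors tend to respond more strongly and inflate late means. Tumor control will be tested separately.

**Limitations.** Support for delayed responses is thin and may not extend to this model. Day 30 is a starting point, and our two harvests will establish neither a peak nor a general fold increase.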